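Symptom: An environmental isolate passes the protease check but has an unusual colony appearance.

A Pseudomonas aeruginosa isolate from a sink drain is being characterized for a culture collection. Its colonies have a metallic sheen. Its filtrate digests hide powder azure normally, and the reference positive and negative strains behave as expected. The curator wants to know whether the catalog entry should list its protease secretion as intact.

Hold the entry and test casein and elastin. Sheen suggests LasR deficiency, and hide powder can conceal the resulting protease loss even when reference controls pass.

Compare filtrates at equal harvest density on skim milk agar and Elastin-Congo Red, alongside known proficient and deficient strains. Enter "reduced" when both activities fall in the deficient range, disregarding the normal hide result. Enter "intact" when both are preserved. If they differ on repetition, list each separately. Evidence for environmental isolates is sparse, so sequence lasR before attributing any loss to it.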